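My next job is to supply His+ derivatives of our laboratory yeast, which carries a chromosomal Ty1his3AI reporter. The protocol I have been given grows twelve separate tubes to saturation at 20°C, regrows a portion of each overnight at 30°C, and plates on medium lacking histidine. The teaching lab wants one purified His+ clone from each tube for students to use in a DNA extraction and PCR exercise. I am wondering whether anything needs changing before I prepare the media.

The saturation and warm overnight steps catch my eye because they would matter in a rate measurement. With a single chromosomal reporter in BY strains, the apparent rate can be about six times lower in early stationary phase than during mid-exponential growth. Regrowth of stationary cells at 30°C can also shrink the His+ fraction. If I were comparing mobility between strains, I would match doublings and plate exponential cells directly.

But this request is for twelve clones. Nobody will divide my colony counts by viable counts or draw a conclusion from how common the colonies are. A His+ clone from a sparse plate will serve the class as well as one from a crowded plate. Saturated tubes also provide plenty of cells, and I can spread more if a plate comes up empty.

I just need to keep the tubes separate and label the isolates clearly. I will follow the protocol as written, pick one colony per tube, and restreak each on medium lacking histidine before handing them over.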